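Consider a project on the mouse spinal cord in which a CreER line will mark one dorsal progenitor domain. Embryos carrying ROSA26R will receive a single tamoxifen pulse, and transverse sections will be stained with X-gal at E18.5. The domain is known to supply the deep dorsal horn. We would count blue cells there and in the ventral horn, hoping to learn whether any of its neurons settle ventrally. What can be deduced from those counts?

Let N be the number of neurons in a sampled region that descend from the domain. Let r be the fraction carrying a recombined reporter, and d the fraction of those that stain detectably. The expected number of blue neurons is B = N × r × d.

If B is positive, N is positive, once no-tamoxifen controls and Cre in situ hybridization have excluded other sources of label. But B can be zero because r or d is small. Such false blanks are known in the forebrain, and the same arithmetic applies in the cord, so we must address both factors.

Take r first, since suitable drivers let ROSA26R label most adult forebrain neurons. Verify Cre activity in the domain before the neurons in question are generated, and compare pulses on adjacent days. If recombination is poor, removing a retained neomycin cassette may raise it.

Now take d, on which labs' results conflict, so it needs checking in our cords. Stain spare sections from several embryos and a Cre-negative control with antibodies to β-gal and a neuronal marker. Ventral double-positive cells absent from the control mean that X-gal undercounted. Sparse dorsal label sends us back to r. Abundant dorsal label cannot fix the ventral values of r and d, since both may differ between populations.

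A ventral zero therefore needs a second reporter. Cross the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which limited forebrain evidence suggests can expose neurons that ROSA26R leaves unmarked. It does not label progenitors, so ROSA26R remains our record of the starting domain. Equalize tamoxifen treatment, age and segmental level. Because r fluctuates between mosaic embryos, a difference implicates the reporter only if it holds across animals and litters.

If ventral neurons label reproducibly by either route, conclude that N is above zero. If neither shows them, state that no ventral contribution was detected with this driver, these pulses and these reporters.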